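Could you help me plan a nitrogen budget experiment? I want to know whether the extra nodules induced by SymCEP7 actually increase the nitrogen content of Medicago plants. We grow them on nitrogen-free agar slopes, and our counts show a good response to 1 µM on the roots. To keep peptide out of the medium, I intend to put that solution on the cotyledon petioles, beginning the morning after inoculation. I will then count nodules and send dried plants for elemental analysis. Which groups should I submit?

Submit plants given 10 nM and water controls, because your planned treatment should produce no extra nodules to evaluate. On petioles, 1 µM reduces and delays nodulation, 100 nM has no detectable effect, and 10 pM to 10 nM promotes it.

Start dosing at inoculation. Only roots need a 48-hour lead, but limited evidence suggests that the next morning is too late for shoots.

Before paying for analysis, run tenfold dilutions from 1 pM to 1 µM, compare each with water, and confirm that 10 nM increases your 14-day counts.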